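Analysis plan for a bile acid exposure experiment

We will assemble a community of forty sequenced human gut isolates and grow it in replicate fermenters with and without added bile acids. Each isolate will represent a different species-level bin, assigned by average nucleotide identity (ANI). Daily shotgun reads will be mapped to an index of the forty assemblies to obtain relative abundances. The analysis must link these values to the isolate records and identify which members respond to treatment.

Linking by ANI label needs verification when abundances come from a marker-based profiler, which can report an isolate under another bin's name. In this experiment, each abundance is measured against the isolate's own assembly and inherits its label, so profiling simulated reads to reconcile names is unnecessary.

We will divide each assembly's mean read depth by the sum of mean depths across all forty. We will then join these proportions to the isolate records by ANI label and compare treatments, with the fermenter as the unit of replication.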